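Read a blood profile hastily, and you'll dismiss every CD45-positive cell as a leukocyte. In a patient with advanced cancer, you may have just dismissed tumor cells, which can display that protein, probably after picking up leukocyte vesicles.

Water testers face something similar. They score a browned culture well as Legionella pneumophila, although other bacteria can brown it too, and an outlet harboring those bacteria gets an alarming count. Both readings give a signal one owner when it has several.

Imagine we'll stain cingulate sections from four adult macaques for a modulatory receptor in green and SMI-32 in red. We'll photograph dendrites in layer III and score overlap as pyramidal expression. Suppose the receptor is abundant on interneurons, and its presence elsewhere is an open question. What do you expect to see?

We've given red one owner, so anything else that stains will be counted under that name. And like CD45 or the brown well, SMI-32 has another source: certain large multipolar neurons, probably interneurons. As with the water, we risk a false positive. You may see some red-and-green dendrites whether or not any pyramidal cell makes the receptor.

Those dendrites can't be called pyramidal, even putatively, from the photographs. Take stacks and find their cell bodies. Is there a pyramidal soma with one main dendrite rising toward the pia, or a spray of equal branches? Leave disconnected fragments unassigned. Then repeat the identical receptor stain alongside neurogranin, an independent principal-cell marker, and claim pyramidal expression only if you get both the right shape and renewed overlap.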